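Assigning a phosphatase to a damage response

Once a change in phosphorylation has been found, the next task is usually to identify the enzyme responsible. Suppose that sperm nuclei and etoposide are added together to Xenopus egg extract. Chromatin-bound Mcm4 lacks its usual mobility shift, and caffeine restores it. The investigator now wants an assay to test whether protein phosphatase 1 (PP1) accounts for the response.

The drug was present while the sperm were decondensing. At that stage etoposide traps topoisomerase II on chromatin, producing undersized nuclei that bind less Cdc7 whether or not the checkpoint operates. Because Cdc7 ordinarily outpaces checkpoint-recruited PP1, the lost shift probably requires a kinase deficit as well as dephosphorylation. Simply adding a phosphatase inhibitor would restore the shift and give PP1 all the credit.

First, correct the timing. Assemble nuclei at 23 °C, inspect them, and introduce 300 µM etoposide or vehicle roughly 30 minutes after the sperm. Adapt the interval to the batch, as replication begins soon after assembly.

Second, separate the two effects. Treat at 0, 15 and 30 minutes, with and without 5 mM caffeine, and recover chromatin at 40, 60 and 90 minutes on the same clock. Determine nuclear size and immunoblot for topoisomerase II, Cdc7, Mcm4 and PP1. Late treatment should give full-sized nuclei, less trapped topoisomerase and more Cdc7. The shift may look normal, so checkpoint activation needs its own assay.

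Third, place two equal boxes over the upper and lower halves of the Mcm4 band and compute 100 × upper / (upper + lower). If caffeine raises this value while Cdc7 remains low, only the phosphorylation change is checkpoint-dependent.

Finally, observe phosphate removal directly. Block Cdc7 with 50 µM PHA-767491 at 60 minutes and sample over three minutes. Expect modest loss of the shift in controls and nearly complete loss with etoposide. Test PP1 dependence using 1.2 µM inhibitor-2, which restores the shift under etoposide without restoring replication.

Experience differs among laboratories, and the link between poor assembly and Cdc7 loss is inferred. Confirm the pattern locally with the timing series before relying on it. The rule is untested in preformed nuclei and intact cells.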